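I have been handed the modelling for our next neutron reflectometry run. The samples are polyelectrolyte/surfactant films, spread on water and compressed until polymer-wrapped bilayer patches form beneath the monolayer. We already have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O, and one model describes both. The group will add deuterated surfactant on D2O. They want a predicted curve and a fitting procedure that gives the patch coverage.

The natural first move is to swap the scattering length densities in the existing model. But that assumes the patches survive the change of isotopes, and two agreeing contrasts cannot promise this. Coverage of around 40% can become undetectable with deuterated surfactant on D2O while the monolayer stays the same.

So I will simulate every contrast from zero coverage to beyond our present value. For the new one, I will start with the monolayer alone, deleting both the bilayer and the polymer beneath it but keeping the polymer bound to the headgroups.

What will that curve actually detect? I need each layer's scattering length density, Σφᵢρᵢ, from its components' volume fractions and scattering length densities, corrected for proton exchange. Deuterated patches nearly match D2O, so their polymer supplies most of their signal. If I deleted only the bilayer, I would barely change the prediction.

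In the fit, I will share the chain, headgroup and bound-polymer parameters, with equal moles of chains and heads. The extended layers will have common thicknesses, but each contrast gets its own bilayer and underlying polymer fractions, with zero allowed. I will compare this with a fully shared fit and keep the separation only if it clearly helps. That test comes before any adjustment of the bound polymer to rescue one curve.

Then I will calculate the surfactant excess, Γ = Σφd/(N_A V), using layer thickness d, Avogadro's number N_A and molecular volume V, and check it against the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. More than a monolayer's worth supports patches in that composition only.

If I get zero, I will write "no extended structures resolved". Film variability or misassigned polymer could contribute, so I should request repeat films and ellipsometry on each composition. The mechanism is unproven, and I cannot assume our mixture will show the effect.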